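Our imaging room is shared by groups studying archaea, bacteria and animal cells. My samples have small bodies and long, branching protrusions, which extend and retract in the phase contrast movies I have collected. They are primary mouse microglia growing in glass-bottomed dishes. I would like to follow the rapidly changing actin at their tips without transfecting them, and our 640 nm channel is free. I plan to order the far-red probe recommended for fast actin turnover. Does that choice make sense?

Start from how the image forms. A probe must enter the cell, bind a filament and fluoresce, so approximately:

Signal = available actin sites × fraction occupied × brightness per bound probe.

At equilibrium, the fraction occupied is C/(C + Kd), where C is the free probe concentration inside the cell and Kd is its dissociation constant. Short-lived filaments also require binding before they disappear. A recommendation therefore carries over when uptake and binding resemble those in the cells for which the probe was developed.

That assumption is unsafe in Asgard archaea, whose actin is divergent. In Lokiarchaeum, original FastAct labels protrusions while FastAct_X and SiR-actin barely stain, possibly because their affinities differ.

These microglia come from a mouse, so they contain the mammalian actin that the recommendation concerns. Go ahead with a probe intended for fast turnover, such as FastAct_X, using the supplier's concentration and incubation time. Keep illumination low and calculate tip speed as length change divided by elapsed time. As with any live stain, check that movement resembles that in your unstained movies.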